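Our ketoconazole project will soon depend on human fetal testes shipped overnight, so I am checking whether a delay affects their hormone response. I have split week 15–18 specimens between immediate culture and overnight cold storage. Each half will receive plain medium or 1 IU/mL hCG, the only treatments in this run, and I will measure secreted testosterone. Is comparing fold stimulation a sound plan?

Testosterone accumulates as Leydig cells secrete it, and hCG speeds that secretion. This can conceal partial inhibition by ketoconazole, so deficiency experiments confine hCG to a separate arm and rely on basal output, which suffices in 14-day pools even at these ages.

This run contains no inhibitor, so there is no drug effect to conceal. Proceed as planned: divide stimulated by unstimulated testosterone, then compare fresh and stored tissue pairwise by fetus. Labs' experience with hCG is mixed, so verify that your fresh tissue responds.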